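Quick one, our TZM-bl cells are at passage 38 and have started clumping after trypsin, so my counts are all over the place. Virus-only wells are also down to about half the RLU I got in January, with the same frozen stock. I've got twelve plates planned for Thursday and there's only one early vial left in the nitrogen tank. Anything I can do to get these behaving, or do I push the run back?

I'd keep Thursday only if a small test plate passes first. Passage 38 isn't necessarily too old for TZM-bl, and clumping alone could explain both the erratic counts and the lower signal.

The likeliest cause is overgrowth or harsh trypsinization. Split at 70 to 80 percent confluence, rinse with calcium- and magnesium-free PBS, and use fresh trypsin-EDTA just until the cells release. Quench, pipette gently and pass through a 40 micron strainer before counting. Next I'd suspect mycoplasma, so test today, and then drift in receptor expression.

Run a virus titration at 10,000 cells per well with your reference antibody, comparing old and fresh DEAE-dextran and luciferase reagent if you can. It takes 48 hours, so start by Tuesday morning. Go ahead if the cells are mycoplasma-negative, virus-only wells are at least ten times background, replicates are tight and the IC50 is in range. Half of January's RLU is fine on those terms. Otherwise, postpone by about two weeks.

Either way, thaw the early vial with fresh medium, keep it apart from the current culture, and freeze ten or more vials before using it for assays. If those cells also give low signal, suspect the virus stock or reader. Should the thaw fail, you can request replacements from BEI Resources.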